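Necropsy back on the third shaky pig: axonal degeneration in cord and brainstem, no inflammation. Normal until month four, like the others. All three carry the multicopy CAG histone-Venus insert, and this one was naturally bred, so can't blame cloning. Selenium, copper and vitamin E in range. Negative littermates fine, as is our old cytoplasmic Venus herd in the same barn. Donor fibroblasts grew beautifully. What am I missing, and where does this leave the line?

My best bet is too much of the histone fusion itself. In pigs, CAG-driven histone fusions can cause axonal degeneration after months of normal life. CAG drives the fusion strongly and continuously, and neurons cannot dilute excess tagged histone by dividing, so damage could build for months while fibroblasts look perfect. Your healthy Venus herd argues against the fluorophore, though the mechanism remains unproven.

In order of likelihood:

1. Excess fusion is damaging neurons or glia. Compare tagged with native histone by western blot in cord, brainstem and fibroblasts, ideally at several ages. Accumulation that tracks lesions would support changing the construct.
2. The array has disrupted a gene. Map it by long-read sequencing. Disease with independent insertions would essentially exclude this, while a damaged neural gene would argue for a new site.
3. A linked donor mutation is travelling with the insert. Sequence the donor if the first two checks disappoint, and change cells if confirmed.

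I would stop breeding and distributing this line. Have your vet score remaining carriers weekly against agreed humane endpoints, notify your ethics committee, and bank frozen and fixed nervous tissue with littermate controls.

If you need visible chromosomes, rebuild with promoterless IRES-H2B-eGFP knocked into the ACTB 3′ untranslated region, and keep it heterozygous. Pigs tolerate this lower expression, and the signal is ample. Moving the CAG fusion to a safe harbour may still give too much protein. If nuclei alone will do, use single-copy NLS-Venus at ROSA26. Follow founders for a year before expanding, and use the cytoplasmic herd meanwhile.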